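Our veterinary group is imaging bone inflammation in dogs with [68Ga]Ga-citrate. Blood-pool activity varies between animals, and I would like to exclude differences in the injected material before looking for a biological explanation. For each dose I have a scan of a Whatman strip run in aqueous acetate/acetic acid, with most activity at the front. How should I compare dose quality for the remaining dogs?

Those scans cannot establish that the doses were equivalent. Paper in aqueous acetate can split uncomplexed gallium between Rf 0.2 and 0.95, so some gets scored as tracer. Test future doses in that buffer on iTLC-SG, expecting free gallium at about 0.1 and tracer at 0.9. Compare the percentage of counts in the upper half, after background and decay correction. Add an iTLC-SG strip in acid-citrate-dextrose, where activity left at the origin is colloid. Other groups' experience is mixed, so run eluate alone in acetate and confirm that none reaches the tracer position.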